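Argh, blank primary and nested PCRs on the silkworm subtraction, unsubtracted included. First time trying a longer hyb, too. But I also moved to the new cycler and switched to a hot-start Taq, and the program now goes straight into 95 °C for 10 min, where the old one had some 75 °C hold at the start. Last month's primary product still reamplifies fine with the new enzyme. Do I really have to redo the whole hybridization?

Probably not. The likely culprit is losing that 75 °C hold, which fills in the adapter ends to create the primer binding sites. If you denature first, the strands separate before those sites exist and nothing amplifies.

That fits everything you saw. The unsubtracted control needs the fill-in too, but never went through the longer hybridization. Last month's product already has complete ends, so it amplifies regardless.

Restoring the hold alone won't fix it, because your hot-start Taq is still inactive at that point. Go back to the stored diluted hybridization and unsubtracted control, rather than the failed PCRs, and do one of the following.

- The simplest option is to use your old enzyme. Put 1 µl of template in a complete 25 µl reaction, hold at 75 °C for 5 minutes, then run the old program, typically 27 primary and 10 to 12 nested cycles.
- To keep the new enzyme, add about 0.5 to 1 unit of ordinary Taq to the mix and hold at 72 to 75 °C for 5 minutes before the 95 °C activation. Nested PCR needs no fill-in.

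To confirm the cause in one afternoon, run the unsubtracted control with and without the fill-in, alongside your subtracted sample and a water blank. Include last month's unamplified control if you have any. A smear only with fill-in settles it, though the subtracted sample may not show until the nested round.

If last month's control works and this one stays blank, check the new adapter ligation. If both stay blank, try the old cycler and fresh primer. Only if the unsubtracted recovers and the subtracted stays blank, even with three more primary cycles, would I redo the hybridization, using your usual time and checking for evaporation. A first step lasting most of a day or more can leave too few single strands to form amplifiable hybrids, so if you try that again, raise PEG to about 15% for the second step to restart annealing.

Save the corrected program with "fill-in" in its name so nobody trims that step again.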